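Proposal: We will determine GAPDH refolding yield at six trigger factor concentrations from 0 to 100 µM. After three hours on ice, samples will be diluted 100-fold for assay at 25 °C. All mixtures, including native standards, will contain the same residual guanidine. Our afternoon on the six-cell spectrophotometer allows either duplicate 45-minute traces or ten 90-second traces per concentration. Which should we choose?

Review: Inhibition by leftover denaturant is the obvious concern, but your matched standards account for it. I am more interested in the fixed cutoff applied to samples that may get going at different speeds. A short allowance scores stragglers as failures. In marrow cultures, for instance, the standard one-week harvest makes certain progenitors seem unable to produce dendritic cells, although their output simply peaks after week two.

Your stragglers will be the samples richest in chaperone. At the top of the series, 1 µM trigger factor enters the cuvette, enough to rebind most monomers and compete with their assembly. Ten short traces could agree closely and still wrongly indicate that folding had been prevented.

Take the long traces. Bound subunits can already be close to native, and initial rates overlook a growing share of them as chaperone increases. The assembly lag can run past ten minutes, so first confirm at 100 µM that the slope levels off within your 45 minutes, with substrate to spare, and extend the run if necessary. Read every 10–15 seconds from mixing. Then calculate yield from each trace's own steepest linear segment, against equal native enzyme, with the blank subtracted from both.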